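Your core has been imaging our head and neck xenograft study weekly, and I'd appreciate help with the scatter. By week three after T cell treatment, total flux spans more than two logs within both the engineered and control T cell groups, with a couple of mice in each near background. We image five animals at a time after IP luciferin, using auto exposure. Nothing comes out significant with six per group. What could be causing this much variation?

My best bet is inconsistent luciferin delivery or timing, especially for the mice near background, although real differences in tumor burden could contribute. I'd consider these causes in order.

1. Some IP injections probably missed. Luciferin delivered into gut, bladder or fat can leave a large tumor nearly dark. Give 150 mg/kg from one fresh or freshly thawed 15 mg/mL batch, and consider subcutaneous dosing for the next study, since it fails less often.

2. Imaging may be starting while the signal is still rising. Image a few mice every two minutes for 30 minutes to find the plateau, usually around 10 to 20 minutes. Then inject each set of five within a minute or two, keep them warm and use a fixed delay.

3. The tumors may really differ. Uneven engraftment is common, and donor T cells can reject xenografts in either group through alloreactivity. Randomize on baseline burden and include a group without T cells.

4. Light output may not reflect size. Necrosis, scabs, positioning and reporter loss all reduce signal, while bright neighbors inflate it. Use dividers, a consistent pose and identical ROIs.

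Auto exposure is fine provided you analyze photons per second and nothing is saturated.

The quickest check is to plot each mouse over time, alongside caliper readings if you have them. A signal that collapses and rebounds suggests a missed injection, one that was always low suggests poor engraftment, and a steady decline suggests rejection. Then re-dose the dim mice and reimage 10 to 15 minutes later. If they light up, it was delivery. If a substantial tumor stays dark, rely on size and check for necrosis or reporter loss at harvest.

Analyze log-transformed flux across all weeks with a mixed model that accounts for baseline. Six per group with this scatter could miss even a large effect, so use the variance after these fixes to size the repeat.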